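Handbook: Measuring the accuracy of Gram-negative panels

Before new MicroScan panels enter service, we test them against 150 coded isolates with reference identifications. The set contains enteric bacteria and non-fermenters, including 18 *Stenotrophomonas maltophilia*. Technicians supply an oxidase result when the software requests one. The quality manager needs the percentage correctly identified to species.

1. Stock oxidase products from two manufacturers. *S. maltophilia* readings can differ by product, and one positive entry can misidentify it despite correct wells.
2. Test both on *P. aeruginosa*, *E. coli* and ideally ten or more confirmed *S. maltophilia* outside the coded set. Clear-cut controls say little about borderline species. Use the same overnight blood agar cultures and each product's stated timing.
3. Select the product giving negative *S. maltophilia* readings and correct controls, and declare it decisive beforehand. Save a discordant isolate to challenge future lots.
4. If a product giving unexpected positives must be used, confirm all its positives with the other to preserve blinding. Record both without consulting reference names. Accept shared positives, since truly positive strains exist.
5. Before repeating a misidentified non-fermenter's panel, retest oxidase with the second product and recalculate with unchanged wells. A correct name at 85% probability or above points to oxidase.
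6. Document products, lots and accuracy before and after retesting, so oxidase errors are distinguished from panel errors.

These precautions are unvalidated and rest on little evidence, so record your own disagreement rate.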